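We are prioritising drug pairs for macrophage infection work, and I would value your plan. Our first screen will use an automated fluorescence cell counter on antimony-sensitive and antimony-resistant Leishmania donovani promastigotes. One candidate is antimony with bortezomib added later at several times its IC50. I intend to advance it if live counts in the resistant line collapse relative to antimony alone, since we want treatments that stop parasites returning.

Add a washout stage before advancing it. With this pair, resistant cultures can read almost empty and still regrow, whereas sensitive cultures read well and mostly fail to return within three weeks. The reversal probably stems partly from comparing one line with a growing control and the other with an arrested one.

Wash independent cultures for each line, dose and schedule, including antimony-only controls, into drug-free medium. Inspect weekly, tally the fraction regrown at day 21 and keep negatives for six to eight weeks. Advance the pairs with the least regrowth, then check recovery again in amastigotes.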